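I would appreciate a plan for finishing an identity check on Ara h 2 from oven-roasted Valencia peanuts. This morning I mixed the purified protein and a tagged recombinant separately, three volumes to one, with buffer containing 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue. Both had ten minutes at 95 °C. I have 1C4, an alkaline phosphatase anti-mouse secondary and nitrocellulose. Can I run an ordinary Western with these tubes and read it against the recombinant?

Yes, you can. Antibody 1C4 can miss natural Ara h 2 from roasted peanuts when the sample has not been reduced, even while a recombinant control gives a band. Your tubes were heated with a final 75 mM DTT, so that concern does not apply. Carry on with the samples you have.

1. Spin the tubes briefly. Load 2 µg of each protein beside a prestained ladder on a gel suited to small proteins, such as 15% acrylamide. Load a second gel identically.
2. Run both until the dye approaches the bottom. Stain one with Coomassie to check loading and purity.
3. Transfer the other to nitrocellulose, preferably with 0.2 µm pores. Check the transfer with Ponceau S, then rinse the stain away.
4. Block for about an hour in your usual blocker, made up in Tris-buffered saline with Tween.
5. Incubate with 1C4 at 1:1,000 for your normal primary incubation, and wash three times.
6. Apply the secondary at 1:5,000 for about an hour, and wash three times again.
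7. Develop with BCIP/NBT, stopping with water once bands are clear and before the background darkens. Photograph the membrane alongside the stained gel.

Read the result in the normal way. Two isoform bands near 16–18 kDa in the peanut lane support its identity, and the tagged recombinant should run slightly higher. If both lanes are blank, check the transfer, antibodies and substrate. If only the peanut lane is blank, consult the stains to see whether its protein was loaded and transferred. If it was, its identity remains unconfirmed and calls for an independent check, such as a polyclonal blot.

Report the outcome as an identification only, since monoclonal band intensity does not establish the relative amounts of natural and recombinant protein.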